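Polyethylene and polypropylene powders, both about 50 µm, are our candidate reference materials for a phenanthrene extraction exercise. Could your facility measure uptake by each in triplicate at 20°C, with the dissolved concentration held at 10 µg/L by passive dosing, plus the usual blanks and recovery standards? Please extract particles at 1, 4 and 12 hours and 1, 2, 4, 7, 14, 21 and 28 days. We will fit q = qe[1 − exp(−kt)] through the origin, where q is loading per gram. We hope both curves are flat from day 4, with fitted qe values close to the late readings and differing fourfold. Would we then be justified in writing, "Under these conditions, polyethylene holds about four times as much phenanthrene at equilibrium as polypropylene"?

The fit is the first thing I'd question, because a single exponential describes exchange with one well-mixed compartment, and phenanthrene has to diffuse into these particles. That could be much slower in polypropylene, and the equation will return a qe even when uptake is unfinished. Could your fourfold difference really be a difference in speed?

Let's see what that would look like. Far from equilibrium, diffusive loading grows roughly with the square root of time, so it would rise about 2.6-fold between days 4 and 28. Even a powder halfway to equilibrium at day 4 would nearly double its loading. Triplicates should show either easily, so flat measured curves would exclude both. And if qe matches the late readings, an imperfect fit to the early hours hardly matters.

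Could polypropylene fill its surface quickly, then take up the rest too slowly to notice? To hide most of its capacity, phenanthrene would have to penetrate well under a micrometre in a month, implying a diffusion coefficient around 10⁻¹⁹ m²/s or lower. I might entertain that for a glassy polymer, but the amorphous regions of both of these are rubbery at 20°C.

A plateau can also come from the water running out of solute, but passive dosing replaces what is absorbed or lost. You're extracting the particles directly, so losses to the glass won't count as uptake, and the blanks and recovery standards cover contamination and analytical losses. Crystallinity and grade will affect capacity, but those are properties of the powders you're comparing, and your sentence is limited to these conditions.

So I'd run it as planned. If the readings stay flat from day 4 to day 28 and differ fourfold, you would be justified in writing that sentence.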